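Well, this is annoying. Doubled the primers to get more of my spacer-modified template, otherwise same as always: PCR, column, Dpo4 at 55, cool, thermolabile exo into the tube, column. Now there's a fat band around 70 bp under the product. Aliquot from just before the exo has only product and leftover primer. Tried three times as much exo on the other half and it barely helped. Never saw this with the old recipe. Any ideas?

My bet is primer dimer made by Dpo4 during the exo step. Dpo4 is still active after cooling and still has dNTPs, so primers that barely pair at 55 °C can anneal and get extended. Doubling them probably pushed more through the first column and made pairing much more likely. Once double-stranded, they resist the exo, which explains why tripling it barely helped.

I'd change the next prep like this:

1. Stop the Dpo4 reaction while it is still at 55 °C, with EDTA in excess over the magnesium (about 20 mM for 10 mM or less). Don't rely on heating, as Dpo4 is fairly thermostable.
2. Run a column to remove Dpo4, dNTPs and EDTA.
3. Digest with your usual amount of exo in its recommended buffer, then do the final column.

If the extra column costs too much yield, go back to the old primer concentration and pool more PCRs. That is also the safest route if you need material right away. Alternatively, bead-purify after the PCR so that less primer reaches Dpo4, provided the product is long enough to separate well.

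To confirm it, split a fresh Dpo4 reaction three ways: cooled and incubated without exo, treated as usual, and quenched and column-purified before exo. A band in the first two but not the third settles it. If it appears only in the usual treatment, Dpo4 is still the likely culprit, perhaps extending primers that the exo has trimmed, and the same fix applies. If it survives the purification too, digest the primers alone to check for a resistant structure, though that is much less likely given your clean earlier aliquot.

The batch you have is probably rescuable. A standard column won't reliably remove 70 bp, so cut the product from a gel, or use beads if it is above roughly 200 bp. Keep the supernatant until you've checked recovery.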